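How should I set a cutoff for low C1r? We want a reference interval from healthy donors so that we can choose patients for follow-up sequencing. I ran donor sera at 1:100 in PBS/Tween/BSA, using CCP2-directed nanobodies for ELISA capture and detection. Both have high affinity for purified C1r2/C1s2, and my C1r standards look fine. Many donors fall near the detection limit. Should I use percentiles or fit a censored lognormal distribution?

Remeasure before fitting either. Healthy serum contains tens of micrograms of C1r per milliliter, so your cutoff would describe a detection failure. The likely cause is that intact C1 conceals the epitopes. It can do so at 1:100, however tightly the nanobodies bind tetramer lacking C1q. Add 5 mM EDTA to your diluent to break this calcium-dependent complex, and use it for donors, patients and standards, diluting further into range. This remedy is not established as fully quantitative, so confirm that extra EDTA adds no signal and that dilution-corrected values agree before calculating your interval.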